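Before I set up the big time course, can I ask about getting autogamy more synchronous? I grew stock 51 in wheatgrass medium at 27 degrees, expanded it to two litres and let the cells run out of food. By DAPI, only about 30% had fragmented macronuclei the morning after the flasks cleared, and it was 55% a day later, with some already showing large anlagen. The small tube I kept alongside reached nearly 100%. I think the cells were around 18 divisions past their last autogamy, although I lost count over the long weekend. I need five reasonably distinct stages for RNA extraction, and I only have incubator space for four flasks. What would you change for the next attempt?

I'd change how the flasks starve first. Assuming the tube held the same cells, they were competent, so slow or uneven food exhaustion, perhaps with poor aeration, is likelier than age.

- Keep cultures shallow, at about a fifth to a third of flask volume, ideally in Fernbach flasks.
- Use one batch of bacterized medium, keep cells growing steadily, and make the last feed small enough for only two or three divisions.
- Restart from a post-autogamous cell and count 22 to 25 divisions, including expansion, since 18 is borderline. That takes about six days at 27 degrees.

Pilot one flask at the final volume, moving a sample into a tube at clearing. If only the flask lags, reduce its depth. If both lag, try older cells or remove leftover food by gently pelleting and resuspending in filtered exhausted medium.

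Use the four flasks as three replicates and a spare, sampling each repeatedly. I'd collect vegetative cells, 50% fragmentation as time zero, and roughly 5, 10 and 20 hours later. Check by DAPI every two hours around clearing, and time each flask separately.

Even good autogamy spreads over several hours, so score at least 100 cells per harvest. Freeze extra time points in TRIzol and sequence the five best separated.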